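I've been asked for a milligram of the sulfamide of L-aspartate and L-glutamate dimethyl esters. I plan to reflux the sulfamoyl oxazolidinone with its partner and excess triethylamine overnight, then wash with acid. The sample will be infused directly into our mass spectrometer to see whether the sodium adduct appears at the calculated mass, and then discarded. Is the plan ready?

Long, vigorous treatment can touch more sites than intended, leaving variants that pass for the target. I'm reminded of the kinase that probably phosphorylates a linker along with its proper peptide, confusing a crystal structure. My coupling may well give diastereomers, probably through α-deprotonation, with doubled NMR signals. Anyone needing pure L,L material would do better with a base-free sulfamoyl chloride preparation and a short, cold coupling.

But a variant only misleads if it changes the measurement. Every stereoisomer here has the same formula, so every sodium adduct has the same mass, and the sample has no later use. I'll run the reflux as written and infuse the product.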